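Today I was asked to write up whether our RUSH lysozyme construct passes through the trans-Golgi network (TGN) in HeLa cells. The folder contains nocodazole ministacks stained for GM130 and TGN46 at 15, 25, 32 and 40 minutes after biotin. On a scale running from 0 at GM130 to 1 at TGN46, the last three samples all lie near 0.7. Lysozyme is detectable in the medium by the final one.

A quick write-up claiming bypass would mistake an average for a location. If three molecules in ten had just reached the cis side and seven were in the TGN, I would get this very number. Ongoing ER export could maintain that balance even during secretion.

I will therefore rerun the chase to an hour at minimum, watching for the ER to empty, and ask whether lysozyme moves past galactosyltransferase towards TGN46. Late overlap is better established for membrane-anchored cargo, so my soluble protein particularly needs independent evidence.

For that, I will prepare the 32-minute point for immunogold electron microscopy and tally label by compartment in over 15 stacks. Enrichment in both the first cisterna and the TGN would explain the reading. I will also build a furin-cleavable version and blot a time course, looking for predominantly precursor in lysates and solely product in medium.

Other groups have had conflicting outcomes, so I must see these tests agree in our cells before claiming passage. Until then, I can call it likely but untested.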